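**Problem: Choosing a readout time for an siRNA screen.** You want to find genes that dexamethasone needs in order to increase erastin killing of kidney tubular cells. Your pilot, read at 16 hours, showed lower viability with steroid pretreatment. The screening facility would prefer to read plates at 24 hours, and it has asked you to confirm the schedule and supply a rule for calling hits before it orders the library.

**Action.** Check the effect's direction before agreeing. By 24 hours, dexamethasone may protect, apparently because ferritin induction and reduced labile iron outweigh glutathione loss. You would then be screening the opposite phenotype.

This reversal is known from one line, so sample yours from first deaths through extensive control death, tracking ferritin, iron, and glutathione. At each time, divide viability with steroid and erastin by viability with vehicle and erastin. Screen where this ratio is reliably below 1, call hits that move it toward 1, and retest them both early and late.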